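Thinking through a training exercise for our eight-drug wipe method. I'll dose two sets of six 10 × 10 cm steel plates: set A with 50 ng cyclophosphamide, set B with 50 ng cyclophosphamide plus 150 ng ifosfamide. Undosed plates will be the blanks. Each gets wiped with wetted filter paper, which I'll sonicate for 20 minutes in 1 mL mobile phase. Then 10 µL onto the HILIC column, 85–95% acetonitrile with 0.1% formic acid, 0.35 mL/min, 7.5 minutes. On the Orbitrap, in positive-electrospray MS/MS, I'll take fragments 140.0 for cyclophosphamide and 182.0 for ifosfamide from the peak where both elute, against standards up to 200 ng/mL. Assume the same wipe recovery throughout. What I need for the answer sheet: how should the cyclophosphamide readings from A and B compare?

Because these drugs are isomers, both enter the same precursor window at m/z 261, and with coelution your selectivity rests on the fragments. The question is whether ifosfamide also gives appreciable 140.0. That ion, C4H8Cl2N+, comes from the nitrogen carrying both chloroethyl groups in cyclophosphamide. Ifosfamide carries one chloroethyl group on each of two nitrogens, so it would need a rearrangement to make the same ion, and instead gives mainly 92, 154 and 182. At your threefold excess, its response at 140 would have to be about 3% of cyclophosphamide's to inflate B by 10%. I would expect only a trace, and Orbitrap mass accuracy also excludes most unrelated ions of the same nominal mass. An ifosfamide-only standard would demonstrate this nicely for the trainees.

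The other possibility is that coeluting ifosfamide suppresses ionisation. At full recovery, B contains 150 ng/mL of it, so you inject 1.5 ng, or about 6 pmol. Spread over a peak of roughly 50 to 100 µL, that is around 0.1 µM, well below the roughly 10 µM region where electrospray competition usually becomes important. Even the two drugs together only reach 200 ng/mL, the level of your top standard, and automatic gain control compensates for the additional ions by adjusting and accounting for fill time. Any suppression from the paper or steel should be common to both sets.

For the answer sheet, A and B should give the same cyclophosphamide reading within normal method scatter, for a B/A ratio of about 1. Each should read 50 ng/mL multiplied by the fractional recovery, for example 40 ng/mL (40 ng per plate, or 0.4 ng/cm²) at 80%. Only B should show a substantial ifosfamide signal at 182.0, and the blanks should show neither drug.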